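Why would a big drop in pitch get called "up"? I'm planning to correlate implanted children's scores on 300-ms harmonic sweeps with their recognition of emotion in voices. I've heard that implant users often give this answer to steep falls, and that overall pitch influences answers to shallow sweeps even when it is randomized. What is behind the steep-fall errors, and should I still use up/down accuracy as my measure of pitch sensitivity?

Both effects are real, but the cause of the steep-fall errors is unsettled. Children might follow those sweeps' higher average pitch, or might call any very large or rapid change "up".

Either way, your correlation would mix sensitivity with bias. Play a reference, then two sweeps, one reversed, with identical frequency ranges throughout, and ask for the odd one. That largely clears both biases. If you needed labels, you would match ranges and use thresholds at d′ = 0.77. Since you want sensitivity, correlate emotion scores with odd-one-out thresholds.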